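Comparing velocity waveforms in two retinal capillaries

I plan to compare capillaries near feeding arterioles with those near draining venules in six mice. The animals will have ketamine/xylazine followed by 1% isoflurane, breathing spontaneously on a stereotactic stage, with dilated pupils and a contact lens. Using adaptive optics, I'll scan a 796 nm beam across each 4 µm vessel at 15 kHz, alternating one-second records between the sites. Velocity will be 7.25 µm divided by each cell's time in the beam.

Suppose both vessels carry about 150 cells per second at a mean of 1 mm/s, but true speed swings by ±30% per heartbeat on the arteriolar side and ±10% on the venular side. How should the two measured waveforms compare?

At 1 mm/s, a 7.25 µm cell takes about 7 ms to cross the beam, spanning roughly 110 scan lines. With an anaesthetized heart rate of roughly 4 to 5 Hz, some 30 cells sample each beat, so both waveforms are well resolved in time.

Retinal motion could add rhythmic error, since speed is measured relative to the beam. Matching even the venular swing requires about 100 µm/s along the vessel, equivalent to an oscillation of roughly 3 to 4 µm amplitude at cardiac frequency. In a stabilized, anaesthetized mouse, cardiac displacement is probably smaller. Breathing can move the eye more, but has a different rhythm, and displacements approaching a vessel width should generally show as shifts in the scans. Motion is unlikely to erase a threefold difference.

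The assumed cell length also deserves attention. At 150 cells per second, centres average only 6.7 µm apart, so the cells must be tightly packed and either overlap or be shorter than 7.25 µm. Transit times must therefore come from distinguishable individual cells. A constant length error rescales velocity but cancels from percentage modulation, while stretching at higher speed should only modestly damp it.

Both waveforms should pulse at the heart rate, with the arteriolar swing about three times the venular one: nominally 0.7 to 1.3 mm/s against 0.9 to 1.1 mm/s. Absolute speeds may read somewhat high, so each trace is best normalized to its mean. Alternating records cannot establish a phase lag without a shared cardiac reference.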